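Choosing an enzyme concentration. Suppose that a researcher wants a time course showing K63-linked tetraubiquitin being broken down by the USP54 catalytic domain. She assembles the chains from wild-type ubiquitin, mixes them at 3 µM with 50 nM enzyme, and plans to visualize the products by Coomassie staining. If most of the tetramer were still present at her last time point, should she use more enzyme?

She should increase the enzyme concentration. A convenient series is 50, 150, 300 and 900 nM, with the substrate, buffer, temperature and sampling times held constant. The buffer should contain fresh reducing agent, as is usual for a cysteine protease, and one tube should receive no enzyme.

Slow cleavage calls for a different first move when the substrate is fluorescent. FlAsH labeling of K63 triubiquitin, for example, hinders its cleavage by this same catalytic domain, and adding protein in that setting risks passing off a labeling artifact as poor activity. There, labeled and unlabeled chains are compared before the concentration is changed.

Here the chains are made of ordinary ubiquitin, and the reaction contains no dye. Coomassie meets the proteins only after the reaction has been stopped and the products separated, so it cannot influence the rate. Slow loss of tetramer would reflect what this amount of this preparation does to native substrate in her buffer.

She should run the titration and take the lowest concentration that spreads the conversion clearly across her time points.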